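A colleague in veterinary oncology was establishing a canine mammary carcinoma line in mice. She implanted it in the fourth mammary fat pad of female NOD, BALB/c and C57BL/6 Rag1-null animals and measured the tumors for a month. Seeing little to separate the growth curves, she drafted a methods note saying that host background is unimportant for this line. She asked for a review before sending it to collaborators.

Using only the tumor's natural site is customary, but it can conceal a host difference. Strains that look alike in the fat pad may separate under the flank skin. The fat pad might supply support that restrictive hosts otherwise lack, although that explanation is untested. Using only the flank is also unsafe, because a host stromal gene can affect fat pad tumors without detectably affecting subcutaneous ones. The evidence rests on one human breast line, so she should check her canine line as follows.

1. Pilot both sites to establish timing and estimate the variance needed to choose group sizes.
2. Randomize mice within every strain to flank or fourth fat pad, and run the groups together. This is the essential change. Comparing new flank tumors with her old records would confuse site with batch.
3. Match sex, age, cell preparation and dose. Begin with 2.5 million cells in 100 µL of phosphate-buffered saline. Add Matrigel only if engraftment demands it, since it might mask stromal differences.
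4. Record length × width²/2 for four weeks. Compare sites near day 21, or earlier if tumors approach roughly 500 mm³, above which ulceration and necrosis can interfere.
5. Model log volume on strain, site, time and their interactions, with a random effect for mouse. Test the strain-by-site interaction directly, and give strain ratios with confidence intervals at each site. Nest any histology images within tumors.
6. Compare NOD with C57BL/6 in the flank to check that the assay can reveal a host effect. If her line shows none, MDA-MB-231 is a useful reference, with larger tumors expected in NOD.

For now, her note should say that no strain difference was detected in the fat pad at this dose and time. It should make no recommendation about hosts for flank work.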